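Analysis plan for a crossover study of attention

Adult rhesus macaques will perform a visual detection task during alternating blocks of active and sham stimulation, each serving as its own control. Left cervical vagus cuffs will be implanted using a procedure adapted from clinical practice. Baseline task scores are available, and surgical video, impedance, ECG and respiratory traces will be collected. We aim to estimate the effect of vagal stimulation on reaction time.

These are rhesus necks, in which the sympathetic trunk may abut the vagus or share its epineurium. Clinical technique could enclose both, and sham subtraction would not remove the error, because both would be stimulated only in active blocks.

Inclusion will therefore require video showing the trunk traced throughout the exposure, separated and left outside every coil. Where the nerves are fused, the surgeon will open their common covering and spare the fascicles. Impedance alone will not qualify an implant.

Before closure, spontaneously breathing animals on propofol will receive 30-second biphasic trains at 30 Hz and 100 µs per phase, ascending from 0.2 mA and flanked by rests of at least 30 seconds. We will compute 100 × (rate − baseline) / baseline for respiration and pulse. Acceptance requires reproducible respiratory slowing beyond 20%. Bradycardia is not required, since little is expected.

Tachycardia will trigger inspection for sympathetic tissue and reseating. Because this indicator is weakly established, we will compare responses before and after correction. Even accepted implants may recruit sympathetic fibers inside the vagus.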